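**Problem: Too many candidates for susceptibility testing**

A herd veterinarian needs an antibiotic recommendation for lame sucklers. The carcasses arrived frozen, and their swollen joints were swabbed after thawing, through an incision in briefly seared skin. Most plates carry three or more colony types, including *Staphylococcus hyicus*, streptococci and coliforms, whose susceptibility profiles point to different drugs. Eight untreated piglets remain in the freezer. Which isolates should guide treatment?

Searing was the only preparation this thawed skin received. A quick flame can miss organisms in hair and creases, and the blade then carries them inward. A drug chosen from these plates could be aimed at skin flora. Resample from the remaining piglets, with alcohol disinfection as the essential change.

**Remedy**

1. Thaw the carcasses under refrigeration, and leave the chest and abdomen closed until the joints are done.
2. Pick each animal's two worst joints and, if possible, an opposite joint that looks normal. Take this control first, using the same technique.
3. **Clean off dirt and wet the skin with 70% alcohol.**
4. Wait until it is dry, and clear away the bottle and wipes so that nothing ignites.
5. Apply a Bunsen flame for 2–4 seconds.
6. Enter each joint with a new sterile blade. Rub the synovial membrane with a swab, avoiding the wound margins.
7. Dispatch the swabs in Amies medium that day, then lay the joints open and describe any lesions.

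**Confirm the fix**

Calculate mixed cultures divided by joints sampled, separately for controls, affected joints and each joint type. Expect something like half as much mixed growth as before, with fetlocks and toes remaining the most troublesome. That expectation rests on little evidence, and mixed growth only approximates contamination, so rely on your own tally.

**Choose the isolates**

Test recognized pathogens growing pure, in moderate or profuse amounts, from joints with lesions. Favor species that are scarce in the controls. *S. hyicus* can cause arthritis, but it also lives on skin and should not determine the prescription merely by being present. Request histology where the answer is unclear, since even a control may be infected. If plates remain crowded, consider aspirating joint fluid from sedated or newly euthanized cases.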